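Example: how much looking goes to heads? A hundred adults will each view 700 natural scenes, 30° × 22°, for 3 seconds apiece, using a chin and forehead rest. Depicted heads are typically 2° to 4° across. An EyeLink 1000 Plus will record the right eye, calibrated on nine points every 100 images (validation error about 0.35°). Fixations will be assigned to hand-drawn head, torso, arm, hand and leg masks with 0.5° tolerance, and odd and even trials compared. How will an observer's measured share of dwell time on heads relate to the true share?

The tracker responds to pupil and corneal reflection positions, so drift or changes in pupil size can displace the estimated gaze. Losing a central head fixation would require an error of roughly 1.5° to 2.5°, including the tolerance. With 0.35° validation error, head support and recalibration every several minutes, that should be uncommon.

The tolerance can also collect looks at necks, shoulders and background. It enlarges a 3° circular head's area by about 80%, but dwell time will rise much less because gaze concentrates on facial features. An observer with no preference for heads would show only the modest share expected from their area and position, which scoring against other images' masks would estimate.

Odd and even trials share calibrations, so their agreement could include persistent measurement bias. Such bias would need to rival real differences between observers, which is unlikely with targets this large and several separate calibrations.

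Measured head share should therefore track the true share closely, probably within a few percentage points as a rough estimate, and preserve observers' rankings well. A slight overestimate is plausible if ambiguous fixations are awarded to heads, so overlapping masks need a fixed assignment rule.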